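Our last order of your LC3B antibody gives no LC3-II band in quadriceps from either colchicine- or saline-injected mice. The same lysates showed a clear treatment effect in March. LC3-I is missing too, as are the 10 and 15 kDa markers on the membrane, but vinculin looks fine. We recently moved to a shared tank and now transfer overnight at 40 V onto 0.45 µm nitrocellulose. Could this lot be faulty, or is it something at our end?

The transfer is the likeliest culprit. Losing the 10 and 15 kDa markers can't be the antibody's doing, and suggests that small proteins, including both LC3 forms, are passing through the membrane while the much larger vinculin stays put.

Switch to methanol-activated 0.2 µm PVDF and transfer cold at 100 V for 45 to 60 minutes in fresh buffer with 20% methanol and no SDS. Use a 15% or gradient gel, and check that the small markers haven't run off before transferring. A second membrane behind the first will reveal any blow-through.

If the markers return but LC3 doesn't, run fresh chloroquine-treated cell lysate alongside, since LC3 degrades with storage and thawing. If that is blank too, send us the lot number and blot images so we can investigate.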